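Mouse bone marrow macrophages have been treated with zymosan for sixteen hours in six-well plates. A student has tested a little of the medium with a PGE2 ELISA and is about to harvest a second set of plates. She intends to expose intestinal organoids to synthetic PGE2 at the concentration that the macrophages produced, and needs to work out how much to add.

Most people would first convert the ELISA reading straight into a dose. Consider, however, what produces that reading. The cells release PGE2 at concentration P, together with related cyclooxygenase products at concentrations Cᵢ. If the antibody recognizes each with relative strength fᵢ, the reading is roughly

E = P + ΣfᵢCᵢ.

Dilution scales both terms, a PGE2 spike adds the expected increment, and indomethacin shrinks both terms. All three checks can therefore pass while E notably exceeds P.

Finding P requires separating the lipids, which liquid chromatography with tandem mass spectrometry does. Extraction recovers only a fraction r of the PGE2 mass M, but it recovers the same fraction of a deuterated standard of mass D added beforehand. Their peak area ratio is thus proportional to rM/rD = M/D, and the loss cancels. The procedure follows from this.

1. Snap-freeze paired cell-free aliquots at harvest. Add 3 ng of PGE2-d4 to a 1 mL aliquot before extracting it.
2. Extract successively with acidified isopropanol and hexane, hexane alone, and chloroform and methanol. Combine and dry the organic layers, then dissolve them in 100 µL methanol.
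3. Use a C18 column and negative mode, following m/z 351.2→271.1 for PGE2 and 355.2→275.1 for the standard. PGD2 also gives the former transition, so prove with authentic compounds that it elutes separately.
4. Require seven or more points per peak and a signal-to-noise ratio of five or more. Check medium blanks and known spikes.
5. Fit the area ratios of accompanying standards to R = aM + b. For an original volume V in mL, P = (R − b)/(aV) in ng/mL, and the organoid dose is 2.84P nM.

Cross-reactivity remains a probable explanation, and not every laboratory sees an excess. Calculate E/P from the paired aliquots to check. Since the Cᵢ depend on cell type and stimulus, that ratio applies only to this system. If only E is obtainable, treat it as a probable ceiling and titrate downward threefold across a hundredfold range, claiming no match.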